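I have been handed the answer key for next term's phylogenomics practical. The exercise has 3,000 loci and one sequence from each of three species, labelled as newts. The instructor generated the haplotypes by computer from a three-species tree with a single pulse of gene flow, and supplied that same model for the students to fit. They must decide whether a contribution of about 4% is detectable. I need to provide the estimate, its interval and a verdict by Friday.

A few percent from single sequences would worry me in wild newts, where bpp's verdict can shift with the species included and the other gene flow modelled. But these haplotypes came from exactly the model being fitted. No relatives were dropped, no events are missing, and nothing was collapsed into a consensus. I have nothing to vary.

I will fit the supplied triplet with a uniform prior on the introgression probability φ, check convergence, and compute B ≈ 0.01/Posterior(φ<0.01), checking the 0.001 cutoff too. The key will give φ and its interval, with B > 100 counting as support.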